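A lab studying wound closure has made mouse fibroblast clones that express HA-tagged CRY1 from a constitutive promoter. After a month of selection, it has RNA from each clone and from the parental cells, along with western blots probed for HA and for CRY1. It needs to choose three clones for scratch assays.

Keep every clone making full-length HA-CRY1, however little total CRY1 it contains. The reason follows from the steady state:

Total protein = (endogenous synthesis + transgenic synthesis) / degradation rate constant.

The transgene adds synthesis, but its product represses endogenous Cry1, shrinking the first term. It also lowers the PER proteins that protect CRY1, probably enlarging the denominator. The quotient can therefore drop below parental in a working clone, despite abundant mRNA. Evidence for such drops is limited, so compare independent clones. Since abundance cannot establish activity, choose by reproducible Dbp repression.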